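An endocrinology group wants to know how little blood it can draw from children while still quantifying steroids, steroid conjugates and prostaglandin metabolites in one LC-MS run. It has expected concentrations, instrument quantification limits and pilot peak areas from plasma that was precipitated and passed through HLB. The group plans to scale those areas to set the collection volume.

Injected amount equals concentration × plasma volume × recovery × fraction carried forward, so the required volume varies inversely with recovery. Protein-bound analytes can disappear into the pellet, inflating that requirement. Cutting up the protein first should release them, whereas phosphoric acid can reduce recovery.

Therefore, repeat the pilot with proteinase K (0.4 mg/mL, 5 mM CaCl2, 37 °C, 15 minutes) before ZnSO4/methanol precipitation, loading HLB at 25% methanol. Include undigested aliquots, since the gain is not widely established. Size the draw for whichever analyte then needs the most plasma.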